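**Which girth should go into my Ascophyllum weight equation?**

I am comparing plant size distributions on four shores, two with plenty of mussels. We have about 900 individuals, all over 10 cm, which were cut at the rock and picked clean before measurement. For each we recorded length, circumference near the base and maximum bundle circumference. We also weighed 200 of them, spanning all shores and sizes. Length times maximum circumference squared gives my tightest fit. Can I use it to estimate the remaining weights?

Yes, use it. Your plants were harvested and cleaned before the tape went around them, which is exactly where that predictor works best.

The time to avoid maximum circumference is when you revisit living, tagged plants on a shore where mussels can settle among the shoots. The animals bulk out the bundle by a different amount each year, and you cannot undo their byssus threads without damaging plants you need again. People in that position measure 2–3 cm above the holdfast and put up with noisier predictions.

Your readings contain no mussels, and no plant has to survive until another survey. Using the basal column would simply make your estimates less precise.

Here is how to proceed.

1. Calculate x = L × C² for every individual, where L is length and C is maximum circumference. Keep the units consistent.
2. For the weighed plants, fit ln(B) = a + b ln(x), where B is mass.
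3. Plot the residuals against fitted values, looking for curvature or changing spread. Confirm that the unweighed plants fall within the calibrated size range.
4. Add shore and its interaction with ln(x) to see whether intercepts or slopes differ. Pool the shores only if one line describes them adequately.
5. Predict each missing weight as exp(a + b ln(x) + s²/2), where s² is the residual variance on the log scale. The last term corrects the underestimate of mean mass that plain back-transformation gives.
6. Check prediction error by refitting with some weighed plants held out and comparing their predicted and actual weights.
7. Build each shore's distribution, using real weights wherever you have them. Remember that predicted weights vary slightly less than real ones.

In your methods section, state that cleaning came before measurement, so readers know the conditions under which your equation applies.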